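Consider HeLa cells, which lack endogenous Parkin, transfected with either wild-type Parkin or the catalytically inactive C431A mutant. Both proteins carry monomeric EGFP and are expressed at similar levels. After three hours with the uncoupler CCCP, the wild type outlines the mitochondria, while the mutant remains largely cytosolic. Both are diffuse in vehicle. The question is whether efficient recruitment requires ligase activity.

Check first whether the tag self-associates. A dimeric tag such as GST, or an oligomeric one such as Ash, lets inactive Parkin accumulate on depolarized mitochondria, probably because each molecule bound to scarce phospho-ubiquitin brings others along. Monomeric EGFP provides no such help, so the comparison can be read directly. Score translocation in over 100 cells per condition in each of three experiments, and conclude that efficient recruitment requires catalysis here. Active Parkin deposits ubiquitin, which PINK1 phosphorylates into more docking sites, and the mutant cannot drive that feedback.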